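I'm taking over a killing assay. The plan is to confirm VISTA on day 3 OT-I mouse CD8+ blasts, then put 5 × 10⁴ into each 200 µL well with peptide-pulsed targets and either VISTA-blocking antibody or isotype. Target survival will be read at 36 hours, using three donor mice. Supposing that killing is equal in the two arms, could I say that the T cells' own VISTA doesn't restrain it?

The cells are checked under one set of conditions and then tested, for a long time, under another. A check like that only describes the moment it was made. Living cells adjust to a new setting, so an assay can itself remove the thing it was built to examine.

Here the stain is done before plating, and the wells hold only 0.25 × 10⁶ T cells/mL. If VISTA disappears early, both arms spend much of the assay without it. They'd then kill about equally whether or not it normally restrains them, and I'd be writing up a false negative.

I should expect that disappearance. Activated mouse CD8+ cells keep surface VISTA for at least 72 hours when dense, but lose it within a day, sometimes within hours, below about 3 × 10⁶/mL. These wells are twelvefold under that. With the mechanism unknown, I can't assume that target cells make up the shortfall. Equal killing would therefore be uninformative.

I'll keep the blasts at 3 × 10⁶/mL or above until use, and try 6 × 10⁵ per well, scaling up the targets and watching the medium. If that makes the assay unworkable, I'll dilute at the last moment and shorten it to about four hours, with the same density in both arms. Either way, I'll stain antibody-free parallel wells at the endpoint, because the blocker could mask detection, and interpret a null result only if VISTA is still there.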